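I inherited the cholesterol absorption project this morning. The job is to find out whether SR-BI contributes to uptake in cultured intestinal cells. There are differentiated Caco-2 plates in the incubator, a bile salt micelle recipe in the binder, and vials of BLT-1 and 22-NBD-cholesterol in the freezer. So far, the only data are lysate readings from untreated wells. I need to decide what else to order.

My first purchase should be 21-methylpyrenyl-cholesterol. BLT-1 ought to cut its uptake by more than 60% here, whereas NBD would probably read the same as vehicle. No amount of repetition will reveal a receptor that my probe misses. I'll pilot both, with and without 10 µM BLT-1, and size the experiment from the one that responds.

Could NBD be my passive control? Only after I test it against carriers, ezetimibe and SR-BI knockdown, since high ezetimibe doses in Caco-2 and SR-BI loss in mouse macrophages can lower its uptake. Findings vary between labs, so I must confirm the pattern myself.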